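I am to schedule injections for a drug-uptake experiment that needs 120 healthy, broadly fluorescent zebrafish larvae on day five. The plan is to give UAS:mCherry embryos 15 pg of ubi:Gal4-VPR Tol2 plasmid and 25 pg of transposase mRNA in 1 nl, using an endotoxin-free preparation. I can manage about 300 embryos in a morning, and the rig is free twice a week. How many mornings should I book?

Dirty DNA would ordinarily be my first worry about yield, but this preparation is endotoxin-free. What my arithmetic really rests on is that an animal can make a potent foreign regulator all over its body for five days and stay well. Familiarity from short or local use doesn't establish that. And where the intended product does the damage, successful delivery is itself what removes an animal from the count, so repeating the procedure gains almost nothing.

Here transposase will integrate the construct and ubi will keep it running everywhere. For this particular driver, the consequence is known: at 15 pg I should expect essentially no survivors by day five. Most embryos tolerate QF-VPR under the same conditions, which points to the Gal4 DNA-binding domain, although nobody knows how it does harm. If I assumed that half would be usable and booked one morning, I would have nothing to assay. Six mornings might give me a few larvae, probably those that barely express the driver.

So the driver has to change before the calendar is filled. I'll ask for ubi:QF-VPR and a QUAS reporter, and book only a pilot for now: 1, 3, 7.5 and 15 pg, about 100 embryos each across three clutches, all with the 25 pg of transposase mRNA. I'll count normal, deformed and dead larvae through day five and check their brightness.

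The number to inject is then 120 divided by the fraction of injected embryos that end up healthy and broadly fluorescent. If that were 0.3, I would need 400, and two mornings would leave a margin. If it is close to zero, I'll move to an inducible driver before reserving any more time.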